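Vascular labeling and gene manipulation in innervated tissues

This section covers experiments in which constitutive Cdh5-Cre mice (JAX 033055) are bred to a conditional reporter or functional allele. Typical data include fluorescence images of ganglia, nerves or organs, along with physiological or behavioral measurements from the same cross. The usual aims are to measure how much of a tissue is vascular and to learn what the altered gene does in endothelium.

1. Plan on sensory neurons being recombined. Besides endothelium and blood lineages, this line targets nearly all lumbar dorsal root and nodose ganglion neurons. The promoter probably switches on briefly during their development. Since excised DNA never returns, finding no Cdh5 in adult neurons does not demonstrate specificity.
2. Collect dorsal root ganglia and the ganglia serving your organ from several untreated adults. The sensory cell bodies lie outside the organ, so examining the organ alone can miss them.
3. Keep sensory and sympathetic samples apart. Stellate neurons are spared, and their lack of label says nothing about sensory neurons.
4. Stain sections for NeuN and an endothelial marker, then calculate reporter-positive neurons divided by total neurons. Look for large, round cell bodies between the vessels. Fluorescent vessels show that detection works, while reporter-negative littermates show how much glow is autofluorescence.
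5. Measure only structures that are both tubular and positive for the endothelial marker. Total reporter area overstates vascular area in sensory ganglia, and labeled axons may imitate small vessels elsewhere.
6. Change drivers when neurons must remain unaltered. Tie2-Cre (JAX 008863) spares dorsal root ganglion neurons but still targets blood lineages. Cdh5-CreERT2 induced in adults should bypass the embryonic activity, though it needs the same histological check.
7. Repeat any functional experiment with the same allele and a second driver, confirming endothelial activity in both. Cre-negative controls cannot tell you which recombined tissue causes an effect. A phenotype seen only when neurons are recombined implicates them, without excluding a contribution from vessels.
8. Record the strain, allele and neuronal counts with your results. Present knowledge comes from a few animals of one strain with one Rosa26 allele. Other Cdh5 drivers and less easily excised alleles may behave differently, and labeling of glia and other sensory ganglia remains unsettled.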